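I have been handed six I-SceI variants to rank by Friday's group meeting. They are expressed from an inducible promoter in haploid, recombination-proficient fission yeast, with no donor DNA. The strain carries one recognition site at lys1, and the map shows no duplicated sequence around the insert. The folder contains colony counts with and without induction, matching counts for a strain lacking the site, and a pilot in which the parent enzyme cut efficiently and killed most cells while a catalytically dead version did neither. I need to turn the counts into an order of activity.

First I should ask whether a cut cell actually dies. Survival can hide cutting when the site lies near a chromosome end with nothing essential beyond it. The cell discards the tip, degradation runs inward to a repeat shared with other ends, and recombination supplies a new end. The target disappears and the colony grows.

My site is at lys1, though. It is internal, with essential genes on both sides, so neither piece of the chromosome can be thrown away. There are no nearby flanking direct repeats to offer another escape, and the pilot shows that cutting goes with killing. The colony counts will do the job.

For each variant, I will correct for dilution and divide induced by uninduced colony-forming units. Then I will divide that ratio by the same ratio for that variant in the strain lacking the site. The lowest normalized survival marks the most active enzyme. If several variants bunch together at the bottom, I will repeat those with shorter or weaker induction to separate them.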